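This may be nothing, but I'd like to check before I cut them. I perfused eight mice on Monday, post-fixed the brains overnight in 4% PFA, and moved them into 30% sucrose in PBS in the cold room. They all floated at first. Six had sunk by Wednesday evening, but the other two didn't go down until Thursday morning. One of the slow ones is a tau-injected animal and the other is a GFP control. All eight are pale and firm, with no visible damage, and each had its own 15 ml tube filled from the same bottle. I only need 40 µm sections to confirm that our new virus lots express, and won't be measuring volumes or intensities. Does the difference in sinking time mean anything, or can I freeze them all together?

You can freeze them all together. Half a day's difference in sinking is normal, and all eight have sunk, which is what matters.

Blot off the surface sucrose, nick the uninjected side for orientation, and freeze in OCT on powdered dry ice or in isopentane at about −40°C. Store them sealed at −80°C, and give them 30 to 60 minutes in the cryostat at around −20°C before cutting, since overly cold blocks tend to crack.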